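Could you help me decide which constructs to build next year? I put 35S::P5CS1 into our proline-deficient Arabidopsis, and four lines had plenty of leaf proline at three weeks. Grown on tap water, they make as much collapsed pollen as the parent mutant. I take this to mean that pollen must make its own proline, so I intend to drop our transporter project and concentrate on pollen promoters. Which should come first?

Hold that decision until you know the flowers had extra proline. P5CS under 35S can be active in leaves and then apparently silenced by flowering, which would give your result whether or not pollen imports proline.

Keep all four lines, since replacements could fade too. Resow them with wild type and the parent mutant. Once flowering begins, give half of each genotype 100 mM NaCl (5.84 g/L) twice weekly to the end. This can return floral proline to roughly normal, although support comes from a single laboratory.

Verify it in three or more inflorescence samples per group, ideally adding stage 9–10 anthers and pollen. You want treated transgenics near untreated wild type and well above treated mutants, which control for the native salt response. Reduce the dose if treated wild-type pollen turns abnormal.

Next, score flowers formed under treatment and count mutant allele transmission through wild-type pistils.

Build a pollen-specific construct as your positive control and a tapetum-specific one to test supply from next door. Reconsider the transporter project once you have those results and confirmed floral proline.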